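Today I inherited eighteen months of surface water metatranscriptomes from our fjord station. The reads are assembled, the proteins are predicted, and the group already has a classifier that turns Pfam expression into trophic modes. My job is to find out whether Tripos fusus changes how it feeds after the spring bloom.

A species profile arises by keeping whichever community transcripts resemble a reference. My zeros could therefore mean either silent genes or reference gaps, and those gaps could make or hide a seasonal switch. Adjusting cutoffs or read depth would leave them in place.

I'll bin against EukProt and PhyloDB separately, after checking their Tripos coverage and overlap, and hold everything else fixed. Then I'll compare the monthly calls with each other and with each bin's photosynthetic and digestive pathway expression. I'll report a predicted switch only if both versions show it and the pathways agree.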